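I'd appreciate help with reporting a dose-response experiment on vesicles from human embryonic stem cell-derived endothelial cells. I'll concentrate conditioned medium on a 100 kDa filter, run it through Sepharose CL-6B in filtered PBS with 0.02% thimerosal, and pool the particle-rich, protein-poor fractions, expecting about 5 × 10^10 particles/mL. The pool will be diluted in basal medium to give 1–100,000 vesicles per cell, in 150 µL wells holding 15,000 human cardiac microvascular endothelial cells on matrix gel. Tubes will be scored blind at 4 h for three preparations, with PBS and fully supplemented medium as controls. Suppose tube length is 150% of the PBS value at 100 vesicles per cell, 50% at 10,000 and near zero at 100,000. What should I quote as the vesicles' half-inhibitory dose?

Suppose we quote 10,000 vesicles per cell and it proves wrong, although both controls behaved. What could rise with vesicle dose yet be absent from those controls? The column exchanges the vesicles into its running buffer, so our pool contains essentially the full 0.02% thimerosal. Ordinary PBS and supplemented medium contain none.

Let's see whether there is enough to matter. That concentration is 0.2 g/L, or about 500 µM at a molecular weight of 405. Our top dose needs 100,000 × 15,000, or 1.5 × 10^9 particles. This is 30 µL of pool in a 150 µL well, giving about 100 µM thimerosal. At 10,000 vesicles per cell we have about 10 µM, and at 100 per cell about 0.1 µM.

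Thimerosal is a thiol-reactive organomercurial that disrupts calcium handling and the cytoskeleton, and injures cultured cells within hours at roughly low to tens of micromolar. Basal medium offers little protein to mop it up. We would therefore expect little harm at 0.1 µM, substantial impairment at 10 µM and almost no tubes at 100 µM. That matches our descending curve without any inhibition by vesicles, and all three preparations would reproduce it. The stimulation at low dose may be real, but we cannot tell how it would continue at higher doses.

We should not quote a half-inhibitory dose for the vesicles, because the apparent value near 10,000 per cell most likely reflects thimerosal toxicity. We should repeat the isolation on a fresh or thoroughly washed column in preservative-free PBS, with matched buffer volumes and a viability stain. Testing the present column buffer alone at 0.03, 3 and 30 µL per well should confirm the cause. Only inhibition that persists without thimerosal would justify fitting a value.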